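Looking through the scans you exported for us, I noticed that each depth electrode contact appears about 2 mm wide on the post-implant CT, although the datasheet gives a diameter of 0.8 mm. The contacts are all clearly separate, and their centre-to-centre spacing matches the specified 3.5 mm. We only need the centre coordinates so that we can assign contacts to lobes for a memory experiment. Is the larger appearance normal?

Yes, that's normal. Metal contacts are so dense that the scanner's ordinary blur spreads their brightness well beyond their true edges, an effect called blooming. A 0.8 mm contact can easily look 2 mm wide. The spread is roughly symmetrical, so the centres stay put, and with separate contacts at the correct spacing your scans are fine for the job.

Take the centre of each bright spot, either by hand or as an intensity-weighted centroid. A wide bone window makes this easier. When you assign the lobes, a few things help:

- Register the CT rigidly to the patient's preoperative T1 and check the overlay, since alignment matters much more than blooming.
- Label contacts using the patient's own anatomy, for example with a FreeSurfer parcellation, and inspect any near a lobar boundary.
- Check the numbering against the implantation record so that coordinates match the recording channels. Contact 1 is usually the deepest.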